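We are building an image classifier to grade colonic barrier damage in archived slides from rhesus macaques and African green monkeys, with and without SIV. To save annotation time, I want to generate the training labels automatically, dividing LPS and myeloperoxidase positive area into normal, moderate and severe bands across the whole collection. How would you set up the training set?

Those labels could teach the software to call healthy green monkeys diseased, and validation against the same labels would hide the error. Uninfected adult males from at least one captive source reach the staining levels of some chronically infected rhesus, yet their epithelium is mostly continuous and their axillary nodes are almost unstained.

Rebuild the labels animal by animal. Average each marker's percent positive lamina propria area across 9–12 random 200× fields, and express it relative to uninfected animals of that species. Add the percentage of epithelial length without claudin-3, traced on 3–4 stitched 100× composites. Then add LPS-core and E. coli staining of colon and axillary node. Have a pathologist assign grades from the balance of these findings, allowing damage without all three.

Common bands may work if both species' uninfected colons prove similarly low and well below known damaged tissue. Testing that takes one staining batch, negative controls, identical imaging and blinded scoring. For this build, train on the pathologist's grades with separate species baselines.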